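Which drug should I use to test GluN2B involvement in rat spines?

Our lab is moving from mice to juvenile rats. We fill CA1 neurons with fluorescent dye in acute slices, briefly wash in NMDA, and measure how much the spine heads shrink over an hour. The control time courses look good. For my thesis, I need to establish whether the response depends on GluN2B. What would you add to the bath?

Most people choose Ro 25-6981, but this allosteric inhibitor can halve NMDA receptor current and leave shrinkage untouched. The structural signal comes from agonist binding to GluN2B and needs no ion flow, so you could wrongly dismiss the subunit.

Compete at the glutamate site instead. Apply 2 µM conantokin-G from 40 minutes before recording until imaging ends, and compare volume loss against vehicle. Losing most of the shrinkage supports GluN2B involvement. This guidance comes from mice, so check in your rats that D-APV prevents shrinkage while the pore blocker MK-801 spares it.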